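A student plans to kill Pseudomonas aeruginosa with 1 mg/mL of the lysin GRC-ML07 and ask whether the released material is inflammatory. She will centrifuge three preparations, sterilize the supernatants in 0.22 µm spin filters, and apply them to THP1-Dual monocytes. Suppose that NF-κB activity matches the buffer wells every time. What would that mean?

**Could she call the supernatant inactive?**

No. This supernatant activates NF-κB, but 0.22 µm filtration removes the activity. Her reading would describe only the filtrate.

**How can she exclude live bacteria without filtering?**

She should plate 100 µL on Mueller–Hinton agar, incubate it overnight at 37 °C, and require zero colonies.

**What should she test next?**

She should split one supernatant into unfiltered and filtered portions, plate both, and assay them beside buffer and lysin-only controls, checking monocyte viability. Her conclusion should rest on the sterile, unfiltered portion.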